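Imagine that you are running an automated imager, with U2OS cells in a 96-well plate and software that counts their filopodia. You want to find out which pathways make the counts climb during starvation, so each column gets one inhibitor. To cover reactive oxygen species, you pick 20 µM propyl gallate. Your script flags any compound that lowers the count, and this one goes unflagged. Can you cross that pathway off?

You cannot, because propyl gallate pushes this response upward. We think it mimics superoxide dismutase, turning external superoxide into hydrogen peroxide, the actual signal, although that mechanism is inferred. So load another plate for two hours. Give starved wells 60 µg/mL catalase, which destroys extracellular peroxide. That is your main test. Give fed wells 0.2 mM peroxide. Then run starved wells with propyl gallate, with and without catalase, keeping matched controls throughout. If catalase suppresses induction, peroxide reproduces it, and catalase erases the drug's boost, your evidence supports peroxide signaling.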